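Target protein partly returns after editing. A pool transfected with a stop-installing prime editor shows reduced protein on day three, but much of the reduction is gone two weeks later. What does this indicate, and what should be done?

Most likely, unedited cells are outgrowing edited ones, because losing the protein reduces fitness or heavily transfected cells recover poorly. Alternatively, part of the early drop was never editing. A targeted nickase can lower reporter protein without an edit, and may do so at endogenous genes until the editor is gone. The stop itself is unlikely to revert.

Sequence the locus at days three and fourteen. A falling edit frequency indicates selection, and a neutral edit run alongside separates target loss from transfection toxicity. Low editing at both times suggests a temporary targeting effect. Test this with the same pegRNA and Cas9 H840A lacking reverse transcriptase, measuring protein because mRNA may not change. High, stable editing suggests exon skipping, reinitiation or increased expression from intact alleles, so check by RT-PCR and a second antibody.

For the next attempt, sort transfected cells, clone early and genotype every allele. Move the stop if it is bypassed. If complete knockouts never survive, use inducible CRISPRi or a degron.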